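Dear student,

You might think that a protein missing from the rim of older Toxoplasma cysts had moved inward. In fact, mild detergent kept in the staining buffers can extract it, while a brief pulse leaves it in place.

Similarly, a yeast protein can form visible clusters under mild heat, yet be missing when granules are spun down, although standard markers remain. It probably detaches as the cells are broken. In both cases, handling creates an absence.

Now for your plan.

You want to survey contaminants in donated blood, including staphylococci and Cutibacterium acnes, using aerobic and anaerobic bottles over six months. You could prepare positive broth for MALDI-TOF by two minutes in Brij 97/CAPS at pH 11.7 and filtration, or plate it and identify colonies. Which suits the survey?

You too would be counting what survives a treatment, and fragile things drop out first. Your buffer is the detergent, and Staphylococcus aureus the reassuringly sturdy marker. You could underestimate C. acnes, though here whole cells are at stake.

Choose colonies, plating untreated broth aerobically and anaerobically. The direct method can miss C. acnes entirely, thick wall notwithstanding, and often misses Neisseria meningitidis, reportedly because they lyse and are lost in filtering. Experience varies between labs, so check yours before adopting the shortcut. Seed blood bottles with each target species, include Escherichia coli as a control, and require direct results to agree with colonies for each one.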